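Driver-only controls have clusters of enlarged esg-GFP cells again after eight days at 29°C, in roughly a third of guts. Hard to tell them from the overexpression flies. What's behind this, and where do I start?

My best bet is stress-induced regeneration, usually from bacterial buildup in food at 29°C. Differentiating enteroblasts enlarge while retaining GFP, which can mimic an overexpression phenotype. Start by checking whether the affected guts came from the same vials.

The causes I'd consider, likeliest first, are:

1. The food is deteriorating or carrying a heavy microbial load. Look for a slimy film, especially if you keep virgins. Keep 15 to 20 flies per vial, flip daily and omit wet yeast. If film still forms, try raising Nipagin to about 3 g/L for all genotypes. If the problem persists, bleach embryos to clean the stock.
2. The flies are ageing or differ in mating status. Shift at three to five days old, and use females given the same 48 hours with males.
3. The driver background is responsible. Use driver crossed to w1118, or your UAS line's background, as the control, and get a fresh copy if that still misbehaves.

Next time, split outcrossed controls between your usual routine and daily flips, with three vials each, and dissect at days zero, four and eight. Rescue by flipping points to husbandry, while clusters at day zero suggest the stock or rearing conditions. Plating a few homogenised guts on MRS and LB will reveal heavy bacterial loads.

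Score pH3 per midgut and GFP area in the same region, blind. If the background remains, induce for four or five days, when controls are usually quieter.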